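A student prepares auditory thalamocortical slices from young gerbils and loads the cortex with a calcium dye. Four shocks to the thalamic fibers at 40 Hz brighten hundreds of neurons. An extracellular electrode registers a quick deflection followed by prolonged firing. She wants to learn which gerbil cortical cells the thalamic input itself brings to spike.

**Are all the bright cells direct targets?**

No. Prolonged firing signals an UP state, a recurrent network burst, and imaging is too slow to separate its spikes from direct ones.

**Why not weaken the shocks?**

UP states often need less current than short-latency spikes, so direct targets drop out too. This rests on limited mouse evidence, so she should test several intensities in gerbils.

**What should she do?**

She should choose a current that reliably triggers UP states in normal ACSF but none in high-divalent ACSF, verify that the early field potential is unchanged, and map in high divalents.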